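It is easy to conclude from solvent-treated wells that Chlamydia adds only a few methyl marks to its host cell's histones. But if the solvent arrives in fresh medium, the feeding itself partly suppresses those marks, possibly by resupplying the enzymes that erase them. A test compound then has less to reduce.

Something similar happens when the nutrient L-serine, which prolongs yeast survival, is judged against its mirror image. D-serine cannot replace the nutrient, yet at high doses it also extends life, for unknown reasons. In both cases the control has travelled part of the way with the treatment.

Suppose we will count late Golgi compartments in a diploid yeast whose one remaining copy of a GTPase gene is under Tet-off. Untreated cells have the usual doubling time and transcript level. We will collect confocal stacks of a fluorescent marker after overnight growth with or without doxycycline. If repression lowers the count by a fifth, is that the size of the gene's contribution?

The untreated strain corresponds to the refed wells and the D-serine culture, since it has received an intervention of its own. Losing an allele and native regulation may already have cost it compartments, and the fifth would omit that loss. Unlike feeding, this intervention cannot be skipped on the day, so the untouched sample must be another strain.

Normal growth and transcript do not prevent a promoter-replacement strain from being a partial mutant. Count compartments in the wild-type parent, the conditional strain and an add-back carrying the gene with about 1 kb of each native flank, all with and without doxycycline. Accept the fifth if confidence limits across independent cultures exclude a meaningful gap between the untreated strain and its parent. If there is a gap and the add-back closes it, report the whole fall from wild type.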